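Dear student,

Yeast display is meant to put a folded protein on a cell's surface for study. Yet a receptor fragment can display poorly until a short greasy stretch is trimmed off, probably because that stretch makes it clump inside the cell.

Immunologists meet something similar. Infected mice lacking one T cell subset can survive less often than mice lacking both. Nobody knows why, though the remaining subset may cause injury. In either case, removing more uncovers a capacity that was hidden.

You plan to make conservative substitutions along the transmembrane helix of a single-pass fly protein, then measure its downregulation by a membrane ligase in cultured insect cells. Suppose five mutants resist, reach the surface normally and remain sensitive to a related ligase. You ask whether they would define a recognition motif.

Your changes also stop partway, so what remains could be doing harm. Each altered helix might be your greasy stretch or unrestrained subset, and your motif an illusion. Mammalian work shows that this is possible, though for flies I can only suspect it.

Those five mutants would not prove that the native sequence is needed, even with your controls. Since you cannot discard the anchor, replace the whole hydrophobic segment with an equal length of valines, sparing the boundary residues, flanks and tail lysines. Check that it reaches the surface. Claim a requirement only if this construct resists too, ideally while the related ligase still acts on it.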